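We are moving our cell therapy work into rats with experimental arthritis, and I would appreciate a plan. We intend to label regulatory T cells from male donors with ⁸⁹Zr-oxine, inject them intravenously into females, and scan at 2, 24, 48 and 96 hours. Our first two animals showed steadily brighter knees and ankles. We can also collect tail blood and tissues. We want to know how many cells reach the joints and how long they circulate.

Plan to give deferoxamine throughout the experiment. Dying cells release ⁸⁹Zr, which circulates and lodges in bone, so joints can brighten without gaining any cells. Killed-cell controls would reveal this but leave it in your images. Deferoxamine gets most of the released metal excreted, apparently without stripping live cells.

1. Pilot the dose. The mouse regimen is 50 mg/kg intramuscularly, since oral absorption is poor. It rests on small, short experiments and is not optimized, so check clearance and tolerability in rats. Confirm normal kidney function, and check that iron depletion does not alter the arthritis or your T cells.
2. Give the first dose 30 minutes before the cells, then dose three times daily through the 96-hour scan. This timing matters most, because leakage continues and zirconium is hard to retrieve from bone. Alternate legs and include the injections in your animal approval. Deferiprone is the better choice for ⁶⁸Ga, but is weaker here.
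3. Give another group labeled cells without chelator. The gap estimates removable background. Expect little difference at two hours and a widening one over days. Lung curves should agree, although the spleen may read somewhat lower with treatment.
4. Incubate live labeled cells in chelator or buffer for 30 minutes and for longer periods. Retention should match. Use detergent-lysed cells to show release.
5. Inject free ⁸⁹Zr into further rats, with and without deferoxamine, to measure residual background. Some bone uptake will remain.
6. Check blood against Y-chromosome qPCR, calculating percent injected dose per gram as 100 × donor cells per gram ÷ cells injected. The ratio of areas under the two time curves should approach one. High correlation can hide a severalfold error.
7. At necropsy, count marrow and joint soft tissue separately from bone. True homing should survive chelation.

Base your estimates on the treated rats, remembering that label in engulfed debris can persist, so remaining signal does not prove viability.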